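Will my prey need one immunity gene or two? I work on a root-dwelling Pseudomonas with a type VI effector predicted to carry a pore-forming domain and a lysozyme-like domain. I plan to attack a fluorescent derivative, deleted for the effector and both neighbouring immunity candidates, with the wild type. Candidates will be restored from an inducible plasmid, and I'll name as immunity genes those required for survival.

Best answer: Notice that you're defining a defence by whether one particular cell needs it. A cell needs defences only against things that can hurt it, and taking a defence away doesn't prove that it was the only obstacle.

If your derivative is sensitive to both domains, expect it to need both genes. If it tolerates one, expect a single gene to suffice, and your rule would then reject a possibly real immunity protein. Aeromonas can show just this tolerance of its own cell-wall-targeting domain. As the cause is unknown, I can only suspect it in Pseudomonas.

Because kin without immunity may survive a perfectly good delivered toxin, follow any one-gene result with mapping in another species. Screen E. coli by expressing each domain, exporting each to the periplasm, since pore-formers also often act only from that side. Replace your wild-type attacker with one stripped of antibacterial effectors, or their killing will swamp the comparison. If deletions impair Hcp secretion, inactivate them catalytically instead. Deliver the whole effector and each truncation into prey with vector, either gene or both. In a species sensitive to both domains, two real pairs should appear as one gene protecting against each truncation, with both needed against the whole protein.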